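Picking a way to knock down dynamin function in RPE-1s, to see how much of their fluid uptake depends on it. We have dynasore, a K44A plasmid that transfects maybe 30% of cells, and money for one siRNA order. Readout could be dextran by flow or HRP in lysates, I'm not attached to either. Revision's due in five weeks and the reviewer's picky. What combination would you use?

I'd use dynamin 2 siRNA as the main experiment and K44A as independent confirmation, both read by dextran flow cytometry. Flow lets you gate on the transfected 30%, whose response would be diluted in an HRP lysate. Leave dynasore out, because it inhibits fluid uptake even in cells lacking dynamin.

Order two separate DNM2 siRNAs and a non-targeting control now. Reverse transfect at 10 to 20 nM with RNAiMAX, assay at 72 hours and confirm depletion by blot. Meanwhile, test K44A about 24 hours after transfection against wild-type dynamin, or empty vector if necessary, at matched expression. If it is untagged, cotransfect a little GFP.

Give subconfluent cells 0.5 mg/mL Alexa 647 10 kDa dextran for 10 minutes, wash cold and subtract an ice control. In parallel wells, measure a five-minute transferrin pulse followed by an acid wash. That control matters most, because unchanged dextran uptake is only interpretable if transferrin uptake is clearly blocked. If knockdown barely affects transferrin, transfect twice, 48 hours apart, and check for dynamin 1.

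Some cells return dextran within minutes, so slower exit could mask slower entry. That may not apply to RPE-1s, but if dextran barely changes, try a 1 minute pulse at 1 to 2 mg/mL and compare loss from preloaded cells before calling uptake dynamin independent.

Allow two weeks for delivery and pilots and two for three independent repeats, leaving one spare. In your response, note that other routes can compensate during prolonged inhibition, so the drop may underestimate dynamin's normal contribution.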